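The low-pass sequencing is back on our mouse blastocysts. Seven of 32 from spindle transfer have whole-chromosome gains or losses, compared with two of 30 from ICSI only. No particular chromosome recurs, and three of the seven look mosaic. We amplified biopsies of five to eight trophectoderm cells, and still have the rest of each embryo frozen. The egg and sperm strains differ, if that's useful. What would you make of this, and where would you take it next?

I'd treat this as a lead, but it doesn't yet show that spindle transfer causes aneuploidy. The rates are 22% and 7%, with a two-sided Fisher's p of roughly 0.15. If the three mosaic calls prove to be noise, you're left with four against two.

Check those calls first, because amplification from five to eight cells can produce intermediate copy numbers. Have the profiles scored blind with identical quality thresholds, and look for clustering by amplification batch. Then sequence the remainder of all nine abnormal embryos and about five normal ones per group, separating inner cell mass from trophectoderm where practical. The same full change throughout suggests a meiotic error, while a reciprocal gain and loss is strong evidence of a mitotic one. A normal remainder leaves either artefact or confined mosaicism.

The strain difference is very useful. Pool reads at strain-specific SNPs across each affected chromosome to see which parent's copy changed, sequencing deeper if necessary. Try this on your existing data before thawing anything, although closely related substrains may have too few variants.

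Uniform maternal errors would fit disturbed segregation at meiosis II, the likeliest mechanism if the effect is real, and you wouldn't expect a particular chromosome to recur. In that case, check the temperature in the drop, use a pipette that doesn't squeeze the spindle, and wash out cytochalasin thoroughly. Staining 20 or so reconstructed eggs and controls for tubulin and DNA at injection time would quickly reveal gross misalignment. Look for anaphase too, since transfer can activate eggs before ICSI. If you find it, try injecting the intact recipient first and exchanging spindles immediately. Results vary between labs and it may not reduce aneuploidy, so compare both orders. Mosaic errors involving both parents' chromosomes would point instead towards general handling or culture stress.

If the excess survives those checks, repeat with concurrent controls over several sessions. You'd need roughly 90 to 100 embryos per group for 80% power at this difference. Record arrested embryos too, since testing only blastocysts can hide losses. I wouldn't change the protocol before the rechecks are back.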